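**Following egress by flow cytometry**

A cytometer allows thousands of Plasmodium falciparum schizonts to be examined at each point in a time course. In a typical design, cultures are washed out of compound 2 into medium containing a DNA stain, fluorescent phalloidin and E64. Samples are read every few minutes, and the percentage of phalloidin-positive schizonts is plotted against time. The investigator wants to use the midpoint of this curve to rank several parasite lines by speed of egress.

This midpoint describes poration under protease inhibition. E64 preserves cells for counting, but it can also approximately double the interval from washout to vacuole rupture and poration. Lines may be delayed unequally, so even their ranking is uncertain, however many cells are counted.

Run the kinetic series without E64. Arrest all lines for the same 4–6 hours in 1 µM compound 2, and take a baseline count. Wash into medium at 37°C, then sample promptly and frequently for about 30 minutes, adjusting later schedules from this pilot. Because porated cells now burst within seconds, follow the loss of intact schizonts against counting beads. The fraction ruptured is 1 − N(t)/N(0), where N is the number of schizonts per bead, with beads added so that washing losses are not counted as rupture. Rupture time provides an upper bound on poration time. Report the fraction left intact as well.

A separate E64 tube shows whether poration occurs at all. The delay is not seen uniformly across laboratories, and masking has little direct support, so compare differences between lines under both conditions in independent runs.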